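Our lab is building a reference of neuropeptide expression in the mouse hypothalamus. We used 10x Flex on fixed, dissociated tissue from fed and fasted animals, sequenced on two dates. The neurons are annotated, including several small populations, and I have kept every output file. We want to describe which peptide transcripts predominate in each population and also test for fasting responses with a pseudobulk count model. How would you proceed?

Begin by splitting each peptide's total into its probes. Flex typically adds together about three probe pairs per gene, and their yields can be more than a hundredfold apart. Even a very abundant transcript may owe nearly all its counts to one. It could then read about threefold lower than an equally abundant transcript with three good probes, which the gene matrix would never reveal.

1. Take the raw probe-by-barcode matrix and keep only barcodes called as real cells.
2. Pool fed and fasted animals so that selection favors neither. Compute the mean of every probe across cells, including zeros.
3. Calculate r = probe mean / highest probe mean for that gene. To display each probe's contribution, use the sum of the gene's probe means as the denominator instead.
4. Exclude probes with r below 0.2. That threshold is a rule of thumb, so plot r and rerun with 0.1 and 0.3. Flag barely detected genes, whose ratios are unstable.
5. Count the survivors. Keeping roughly two probes in three is plausible, but this is a thinly supported guide and should not become a target. Use the same list for both sequencing dates, because separate lists can introduce batch effects.
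6. Check that the strongest probe for each key peptide labels the expected neurons, as it could be binding off-target. Examine excluded probes in your small populations, where useful signal may be hidden by pooling.
7. For every cell, calculate gene value = sum of retained probe counts / number of retained probes. Normalize after this step.
8. Compare the resulting peptide rankings with those from default sums, and report disagreements. The procedure has no demonstrated gain in accuracy and does not give absolute transcript numbers.

For the fasting test, keep the summed counts. Your model needs integers, whereas averaging produces fractions, and stable probe efficiencies mostly cancel when a gene is compared with itself across conditions.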